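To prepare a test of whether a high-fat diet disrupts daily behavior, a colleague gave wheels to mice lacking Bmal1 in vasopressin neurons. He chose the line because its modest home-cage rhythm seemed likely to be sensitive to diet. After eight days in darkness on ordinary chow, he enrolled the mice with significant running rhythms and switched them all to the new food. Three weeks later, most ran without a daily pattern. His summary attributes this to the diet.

Records like these can arise on ordinary chow. Although this line generally retains weak home-cage rhythms, its wheel rhythms mostly fade after 10–20 days in darkness. Unlike a robust mutant's period, its persistence cannot be assumed to carry across assays. Experience varies between laboratories, so he should check with concurrent chow-fed mutants. Record running and motion in both diet groups for four weeks, apply chi-square periodograms to each mouse's first and final weeks, and compare the fractions rhythmic within each assay. Only loss beyond that on chow supports a diet effect.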